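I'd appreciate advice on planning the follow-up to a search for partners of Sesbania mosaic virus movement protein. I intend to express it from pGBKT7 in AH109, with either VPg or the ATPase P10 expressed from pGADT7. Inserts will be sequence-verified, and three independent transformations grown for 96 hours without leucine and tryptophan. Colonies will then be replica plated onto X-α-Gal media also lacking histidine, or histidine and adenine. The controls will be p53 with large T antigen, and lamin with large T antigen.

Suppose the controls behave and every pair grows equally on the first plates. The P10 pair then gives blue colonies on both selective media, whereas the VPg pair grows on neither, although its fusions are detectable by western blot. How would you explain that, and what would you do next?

If this result later proved wrong, I would look first at what the p53 and lamin controls cannot see, which is whether your own fusions activate the reporters. Autoactivation by the movement protein is unlikely, because the same bait is expressed in the VPg pair and gives no growth. P10 could instead bind the Gal4 DNA-binding domain or reach the promoters independently. It would have to do so strongly enough to switch on HIS3, ADE2 and MEL1 together, which is possible but less likely than a bait-dependent interaction.

The other possible mistake is concluding that VPg never binds. Equal growth and detectable fusions argue against toxicity and failed expression, but a western cannot show folding, nuclear entry or an accessible binding surface. VPg also normally occurs within a polyprotein or linked to viral RNA. False negatives are common enough in this assay to limit your claim, although nothing here specifically points to one.

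My reading is that movement protein interacts with P10 in yeast, while VPg shows no detectable interaction in this configuration. Next, test the P10 prey against empty pGBKT7 and the lamin bait, alongside movement protein with empty pGADT7. I expect all three to be negative. Then swap the vectors for both pairs and check binding by pull-down or ELISA with purified proteins, treated with nuclease to exclude RNA bridging. If P10 holds up, map the binding region with movement protein deletions and confirm the association in plant cells.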